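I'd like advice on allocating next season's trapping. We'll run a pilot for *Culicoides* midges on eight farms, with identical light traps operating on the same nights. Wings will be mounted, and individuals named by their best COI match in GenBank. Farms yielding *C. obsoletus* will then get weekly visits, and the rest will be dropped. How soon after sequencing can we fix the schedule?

Weather differences between trapping dates would be most people's concern, but your simultaneous catches deal with that.

I'd look instead at how a lasting decision rests on unchecked database names. A search repeats the label on the nearest record, and a mistaken label wins unchallenged when the right species has no entry of its own. If a relative has been deposited as *C. obsoletus*, you could spend the summer on the wrong farms. The reverse error could cost you good ones.

I can't say that your midge references have this fault. In ticks, though, even total identity to a complete mitogenome can give the wrong species: JN248424.2, nominally *Ixodes ricinus*, has 16S matching *I. acuminatus*.

Put a reference check ahead of scheduling. Assemble several independently identified COI sequences for each local species, filling gaps with vouchers. Build a bootstrapped tree of your exact fragment, including the top hits, and remove misplaced records pending verification. Fix the visits once the resulting names agree with the wings and a second marker.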